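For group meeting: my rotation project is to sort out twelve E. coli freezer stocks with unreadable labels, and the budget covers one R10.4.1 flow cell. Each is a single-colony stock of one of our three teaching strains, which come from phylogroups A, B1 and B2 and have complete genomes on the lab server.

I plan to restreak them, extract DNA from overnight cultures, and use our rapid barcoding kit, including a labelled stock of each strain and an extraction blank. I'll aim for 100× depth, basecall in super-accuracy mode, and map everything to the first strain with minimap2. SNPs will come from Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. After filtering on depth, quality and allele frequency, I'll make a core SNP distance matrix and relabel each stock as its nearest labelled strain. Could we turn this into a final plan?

We only need to distinguish three known strains, and strains from phylogroups A, B1 and B2 should differ at tens of thousands of core positions. A stock should differ from its parent at very few. Residual nanopore errors, including those around methylated motifs, might add some false SNPs, but it is very unlikely that they could close that gap.

Does mapping everything to the first strain bias us? We will lose regions unique to the other two and align some divergent stretches poorly, but several megabases of shared sequence remain. The labelled stocks pass through the same pipeline, so each unknown should share its parent's artifacts. The Clair3 settings also fit, since they include bacterial contig names, skip diploid phasing and retain homozygous-looking calls. Dense variation might cost us some true SNPs, which would matter for tracing an outbreak but hardly at this separation.

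Capacity looks reasonable too. Fifteen genomes of about 5 Mb at 100× need roughly 7.5 Gb, which a healthy flow cell can usually supply. Rapid barcoding may give uneven coverage, but even a sample at 20× or 30× should be easy to place. A little barcode misassignment will not change majority alleles, and the blank will help reveal broader contamination.

A nearest-neighbor rule always returns an answer, so a mixture or a fourth strain could be mislabelled. However, these are single-colony stocks known to come from our three strains, which leaves little room for either. The matrix will show the actual distances anyway, and we expect three tight, widely separated groups with one labelled stock in each.

The plan can go to group meeting as written. We'll restreak, sequence all sixteen barcodes on the one flow cell, build the core SNP matrix and give each stock the name of its nearest labelled strain.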